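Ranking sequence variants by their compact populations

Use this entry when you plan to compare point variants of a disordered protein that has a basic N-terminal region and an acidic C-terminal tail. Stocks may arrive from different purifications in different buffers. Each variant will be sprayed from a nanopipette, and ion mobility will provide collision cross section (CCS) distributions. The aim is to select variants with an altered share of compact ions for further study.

1. Exchange every stock into 20 mM ammonium acetate without NaCl, at one pH. Unequal salt could masquerade as a mutation effect. In nanopipette-sprayed acetylated α-synuclein, higher ionic strength can favour extended ions, even with ammonium acetate alone.

2. Do not add NaCl to encourage compaction. In that protein it can almost remove the compact ions, a direction that reflects expansion in solution and is not set by sodium adducts.

3. Run the parent protein in 100 mM ammonium acetate too. The effect is only a risk for your protein, since a different charge pattern or emitter might change the outcome.

4. Hold emitters, protein concentration and gentle settings constant, so that sequence is the only intended difference.

5. Sum the intensity-weighted CCS distributions across all charge states and apply one compact cutoff. Individual charge states hide shifts between them.

6. Reserve claims about solution size until diffusion NMR or small-angle X-ray scattering supports them, because charging may also affect CCS.

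7. Rank all variants at 20 mM, unless step 3 gives more compact ions. In that case, move the whole panel to the saltier buffer.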